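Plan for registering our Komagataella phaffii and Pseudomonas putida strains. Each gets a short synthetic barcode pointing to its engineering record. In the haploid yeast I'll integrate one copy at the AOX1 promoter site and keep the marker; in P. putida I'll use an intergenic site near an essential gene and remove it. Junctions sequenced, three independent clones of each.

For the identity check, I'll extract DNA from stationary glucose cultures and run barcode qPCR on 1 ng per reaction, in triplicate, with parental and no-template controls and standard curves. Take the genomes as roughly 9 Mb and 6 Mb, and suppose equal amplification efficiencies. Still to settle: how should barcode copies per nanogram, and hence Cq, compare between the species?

Let's count genomes first. At about 650 daltons per base pair, 1 ng contains roughly 9 × 10¹¹ base pairs. Dividing by 9 Mb gives us about 100,000 yeast genomes, and dividing by 6 Mb gives about 150,000 bacterial genomes. With one barcode each, both sit comfortably within the qPCR range, far from sampling noise or template overload.

Could replication change the dosage? In fast-growing P. putida, a locus near the origin can be overrepresented. But we're harvesting in stationary phase, when most replication rounds have finished. Extra complete chromosomes add barcodes and mass together, so they cancel.

What about mass that carries no barcode? Yeast mitochondrial and other extrachromosomal DNA count toward our nanogram. If they made up roughly 5 to 20%, they would delay the yeast Cq by only 0.1 to 0.3 cycles, slightly widening the gap. Using a double-stranded DNA dye for quantification keeps RNA from inflating the mass.

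We might also worry about tandem integration at AOX1, which junction sequencing alone can miss. Two copies would reverse the order, but multicopy clones are usually a minority, and one would stand out by about a cycle among our three independent clones. The retained marker adds only a few kilobases to nine megabases, which is negligible.

So we expect about 1.5 times as many barcode copies per nanogram in P. putida. At near-perfect efficiency, its Cq should be about 0.6 cycles lower than that of K. phaffii, and both should give clear identity calls.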